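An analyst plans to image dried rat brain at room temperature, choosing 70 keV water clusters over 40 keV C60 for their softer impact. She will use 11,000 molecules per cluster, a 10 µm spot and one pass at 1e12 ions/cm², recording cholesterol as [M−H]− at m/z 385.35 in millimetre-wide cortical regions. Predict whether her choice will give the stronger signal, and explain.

The limited focus of cluster beams is no obstacle, as the regions are a hundred times wider than the spot.

Preferring a softer probe can backfire at fixed dose if it releases or ionises too little to profit from the reduced breakage. Thus Ar/CO2 trails C60 for positive m/z 369 in dried brain, possibly because it sputters less, and can almost lose grey matter.

That ranking belongs to another cluster and the opposite polarity. This analyst is collecting negative ions with water, which enhances ionisation as well as limiting fragmentation. For deprotonated cholesterol, water is the established choice, while both C60 and Ar/CO2 give weak grey-matter signals. Her cluster size is also suitable, since 70,000 / (11,000 × 18) is about 0.35 eV/u, the negative-mode optimum on films. She should expect a stronger cortical signal than C60 would give, and acquire the images as planned.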